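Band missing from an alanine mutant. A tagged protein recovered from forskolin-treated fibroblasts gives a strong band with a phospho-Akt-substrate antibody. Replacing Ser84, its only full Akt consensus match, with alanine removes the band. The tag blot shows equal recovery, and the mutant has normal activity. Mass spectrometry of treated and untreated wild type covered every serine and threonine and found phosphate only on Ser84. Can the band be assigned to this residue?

Akt-substrate antibodies tolerate partial matches, including PKA-type sites without an arginine five residues upstream. When a stimulus phosphorylates several basic sites, the band therefore tends to survive one substitution and disappear only with combined mutations. Here, however, mapping covered every candidate and found just one phosphorylated residue, so there is no second site to sustain the signal. Complete loss is the expected result, and equal recovery rules out missing protein. Assign the band to Ser84 and use the single mutant as your negative control. You do not need further substitutions.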